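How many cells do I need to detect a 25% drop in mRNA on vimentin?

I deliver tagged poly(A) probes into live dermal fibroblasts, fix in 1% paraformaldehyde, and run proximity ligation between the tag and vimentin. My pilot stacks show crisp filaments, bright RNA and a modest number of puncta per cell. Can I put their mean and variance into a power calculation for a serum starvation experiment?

Best answer: Redo the pilot first, because paraformaldehyde can undercount these contacts, even in cytoskeletal buffer, and low counts can inflate the sample you need. Your probes hybridized before fixation, so fix to suit vimentin: methanol for 10 minutes, then acetone for 2, conventionally at −20 °C. Expect more puncta without detectable probe loss. Filaments can look crisp either way, so compare both fixatives by puncta per RNA probe volume, with untagged probes and depolymerized vimentin as negative controls. The evidence is narrow, so measure your own gain. Base your calculation on whichever gives more specific signal while preserving RNA and filaments.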